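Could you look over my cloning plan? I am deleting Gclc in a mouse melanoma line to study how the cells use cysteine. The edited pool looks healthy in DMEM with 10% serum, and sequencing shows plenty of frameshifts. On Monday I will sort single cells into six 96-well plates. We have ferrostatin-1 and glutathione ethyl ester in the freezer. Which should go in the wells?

Use freshly dissolved plain reduced glutathione at 3 mM (0.92 mg/mL) together with 100 µM β-mercaptoethanol, from sorting onward. GCLC-null pancreatic cancer cells die mostly by apoptosis, so ferrostatin-1 is unlikely to suffice, and the ester cannot be trusted to refill their glutathione. Include both ingredients, because glutathione alone sustains a few days of growth but hardly any colonies. Laboratories report mixed results, and melanoma is an extrapolation. Once you have knockouts, seed 1,000–3,000 per 60 mm dish and compare any alternative with this mixture by colony counts on days 10 and 17.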